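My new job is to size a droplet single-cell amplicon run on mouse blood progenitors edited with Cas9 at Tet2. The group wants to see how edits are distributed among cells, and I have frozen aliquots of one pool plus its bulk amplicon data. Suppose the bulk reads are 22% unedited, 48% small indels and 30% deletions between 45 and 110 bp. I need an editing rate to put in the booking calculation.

The tempting figure is 78%, but much of it comes from long deletions. At a PDCD1 site in primary human T cells where these are common, Tapestri gives an edited allele fraction up to some 25 points lower than bulk, and deletions longer than around 40 bp are scarcer. It isn't established that this carries over to mouse progenitors, but my reads would have the same warning sign, so I should compare the assays before spending the budget.

I'll thaw the pool and divide it between bulk and single-cell sequencing, with replicates of each. For each assay I'll count alleles at every indel length and divide by all alleles, wild type included. Then I'll lay the Tet2 histograms over one another. Good performance from other amplicons won't answer this question.

If the single-cell data are low only among long deletions, and by more than the replicate spread, Tet2 is affected and I'll size from the pilot's single-cell rate. I'll also need to warn the group that missed alleles can distort calls of one versus two edited copies. If the histograms coincide, I can plan on 78%.

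Until then, my figure is the 48% of all reads with small indels. Should the site be affected and the group need long deletions counted, I'll try redesigning the amplicon.

Is all this sure to work? I can rely on the comparison to show whether these assays disagree at my site beyond their scatter, and the pilot gives me a measured rate to plan from. More cells will give more edited calls, though the gap will remain. The 48% is uncalibrated and may oversize the run, since it writes off every long deletion. Redesign is only worth a try, even with a longer amplicon, and would need another paired comparison. I'll reserve capacity at 48% and confirm the booking from the pilot.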